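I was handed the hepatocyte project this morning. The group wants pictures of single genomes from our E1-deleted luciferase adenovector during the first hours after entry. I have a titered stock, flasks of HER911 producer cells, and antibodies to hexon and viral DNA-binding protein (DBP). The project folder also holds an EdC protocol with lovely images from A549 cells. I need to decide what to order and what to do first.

Above all, I must swap EdC for 5-vinyl-2′-deoxyuridine (VdU). Those A549 images don't carry over to HER911, where the vector replicates but EdC labeling stays near background. I would probably purify a good batch of invisible genomes. Growing it in A549 is no escape, since it needs E1.

I also need acridine orange–6-methyl-tetrazine. It reacts quickly because it intercalates, so our ordinary tetrazine dyes won't stand in for it.

I'll start with HER911 coverslips, trying up to 50 µM VdU over hours 16 to 20 and checking yield against unlabeled cultures. After fixing, quenching, permeabilizing, and staining DBP far-red, I'll apply fresh probe at 50 µM in PBS for 4 hours at 37°C. I want signal on DBP that clearly beats infected cells without VdU.

For the real batch, VdU stays in from hour 4 to harvest, because late DNA is preferentially packaged. I won't promise a labeling percentage until I have counted probe-positive hexon spots over total hexon spots, with identically stained unlabeled particles setting the threshold.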